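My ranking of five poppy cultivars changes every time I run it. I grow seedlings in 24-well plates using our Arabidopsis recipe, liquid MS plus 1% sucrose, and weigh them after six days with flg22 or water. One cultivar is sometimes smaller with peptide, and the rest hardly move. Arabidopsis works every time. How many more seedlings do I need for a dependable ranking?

Check the medium before adding seedlings. In poppy, 1% sucrose can hide inhibition and exaggerate cultivar differences, and extra replication will not remove that bias. Arabidopsis responds even with sugar, so its success cannot validate the recipe for poppy.

Run a pilot with four groups per cultivar: water and 5 µM flg22, each at 0% and 1% sucrose. Use 500 µL of MS with vitamins per well at pH 5.7. Keep MS strength equal and leave all wells unrefreshed, since the existing evidence has not cleanly separated sugar from medium replacement. After five to seven days, weigh at least eight seedlings per group, and then repeat independently.

For each cultivar, medium and run, calculate 100 × (1 − mean flg22 weight / mean water weight). Expect something like 25% without sucrose. If that medium gives healthy controls and repeatable inhibition, use it for the comparison. Report any differences that vanish there as medium-dependent, and allow for the possibility that your cultivars respond about equally.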